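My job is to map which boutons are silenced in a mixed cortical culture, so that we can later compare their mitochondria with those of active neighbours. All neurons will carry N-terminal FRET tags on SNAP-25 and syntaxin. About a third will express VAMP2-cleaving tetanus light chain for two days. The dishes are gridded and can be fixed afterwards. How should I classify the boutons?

Calling every FRET hotspot active would be convenient, but I'd be crediting a whole sequence on evidence of its beginning. A crippled pathway can often still make a start. Hormone-deficient fly larvae given cholesterol can moult once, probably on residual enzyme activity, without being able to finish development.

Pairing is only that start, and fusion also needs intact VAMP2. I would put silent boutons in the active group and dilute any mitochondrial difference.

The specific fact to build on is that cleavage nearly empties axons of post-fusion complexes while leaving boutons about 12% bound, probably as binary complexes promoted by the active zone. That roughly equals the normal bouton-minus-shaft difference, so both groups will have hotspots of similar contrast.

I'll therefore trace each bouton to its own axon and measure the shaft, at matched acceptor expression. Near-background shafts will provisionally mean silenced. Then I'll fix, relocate the fields, and confirm each assignment by immunostaining for VAMP2 loss.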